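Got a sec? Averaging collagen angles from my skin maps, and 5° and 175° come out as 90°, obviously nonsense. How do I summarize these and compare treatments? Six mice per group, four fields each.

Use axial statistics, since 0° and 180° are the same orientation. Double each angle, average the cosines and sines to get C and S, then take half of atan2(S, C). Your 5° and 175° now average to 0°. Also report alignment strength, R = sqrt(C² + S²), from 0 (no net alignment) to 1 (parallel).

Measure angles against a shared landmark, such as the epidermis, and mask out follicles and background. Average C and S across each mouse's four fields, giving n = 6 per group.

Compare alignment using Welch's t-test on each mouse's R. For overall orientation differences, permute treatment labels across mice, using the distance between group mean (C, S) points as your statistic. Plot a histogram per mouse too, because perpendicular fiber families cancel and mimic disorder.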